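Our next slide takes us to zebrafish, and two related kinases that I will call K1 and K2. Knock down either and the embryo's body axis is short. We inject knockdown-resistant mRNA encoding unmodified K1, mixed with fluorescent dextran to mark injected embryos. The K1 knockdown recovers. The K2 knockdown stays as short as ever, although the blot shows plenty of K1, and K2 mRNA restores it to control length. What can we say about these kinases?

Take the result at face value, as evidence that K2 does something in axis extension that K1 cannot supply at this dose. You would hesitate if K1 were a fluorescent fusion, because a tag can spare self-rescue while preventing replacement of a paralog. You would then repeat the experiment untagged. But our fluorescence comes from dextran, and the kinase is already native. It is abundant, it works, and the K2 defect is reversible. So plot axis lengths beside the unrescued and control embryos, and state your conclusion for this direction and this phenotype.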